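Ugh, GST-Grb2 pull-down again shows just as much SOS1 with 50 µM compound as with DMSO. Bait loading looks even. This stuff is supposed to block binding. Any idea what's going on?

My best bet is that the assay is too forgiving to show competition. Beads carry a very high local concentration of Grb2, and SOS1 has several proline-rich sites that engage both SH3 domains, so a modest inhibitor struggles. Cut the bait five- to tenfold, preincubate it with compound for 30 minutes, shorten binding to 30 to 60 minutes and keep the blot unsaturated.

First, though, check which domain the compound targets. An SH2 ligand isn't expected to displace SOS1, and blocking just one SH3 domain may leave plenty bound.

Next, the compound may not be available at 50 µM, through precipitation, degradation or binding to lysate proteins. Try fresh stock, spin the working dilution to look for a pellet, and use less lysate. Keep compound present once the lysate goes in. The band could also be background, so if GST alone pulls down SOS1, preclear the lysate and wash more stringently.

The quickest test is one low-bait run with GST alone, DMSO, a compound titration and a SOS1-derived proline-rich peptide at several hundred micromolar. If the peptide competes and your compound doesn't, suspect the compound. If neither does, the assay still can't settle it. In that case, switch to fluorescence polarisation with the isolated SH3 domain and a labelled SOS1 peptide, which picks up weak inhibition much more readily.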